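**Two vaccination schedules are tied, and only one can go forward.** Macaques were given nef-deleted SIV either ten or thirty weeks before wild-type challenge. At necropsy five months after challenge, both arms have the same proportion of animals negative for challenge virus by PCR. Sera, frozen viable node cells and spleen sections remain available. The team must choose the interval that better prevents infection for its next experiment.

Most teams first try to break the tie with more PCR replicates. That may find rare genomes, but it cannot reveal an infection already cleared. Equal PCR results can conceal prevention in one arm and containment in the other.

Reclassify the animals before choosing. Confirm that the vaccine remains deleted, then run intracellular cytokine staining on mesenteric node cells with Nef peptides it cannot encode. Subtract medium-only values. Begin at a net cutoff of 0.01%, raising it for low cell counts or higher responses in negative controls, ideally unchallenged vaccinees. Also stain spleen for wild-type Nef, reading coded slides alongside uninfected, vaccine-only and challenge-only tissue.

For each arm, count overt infections, probable controlled or cleared infections, and wholly negative animals separately. A reproducible signal in either Nef assay puts an aviraemic animal in the second group. Otherwise negative animals with failed assays remain indeterminate.

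Compare schedules on the wholly negative fraction, with confidence intervals. The assays' error rates are unknown, so check agreement between them, and do not let one animal decide the programme.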